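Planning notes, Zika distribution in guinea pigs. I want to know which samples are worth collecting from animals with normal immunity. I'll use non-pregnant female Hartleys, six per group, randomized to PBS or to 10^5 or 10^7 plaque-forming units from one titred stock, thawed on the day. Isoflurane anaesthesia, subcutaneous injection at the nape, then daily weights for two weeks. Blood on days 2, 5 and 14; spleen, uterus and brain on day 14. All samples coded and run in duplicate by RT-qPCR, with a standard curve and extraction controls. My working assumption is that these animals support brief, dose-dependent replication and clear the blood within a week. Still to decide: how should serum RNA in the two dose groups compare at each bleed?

Could a failed injection make these animals look resistant? Freshly thawed, titred stock given subcutaneously under anaesthesia makes that unlikely. Even losing half the dose is small beside the hundredfold gap between groups.

I also need to weigh input RNA against new production. At roughly 1,000 genomes per plaque-forming unit, the high dose contains about 10^10 copies. If just 0.001% remained in roughly 20 mL of plasma, I'd see 5,000 copies per mL, against 50 at the low dose. Circulating virions usually clear within hours, but drainage from the injection site could contribute on day 2. That limits claims about replication without changing the expected ordering. With intact interferon responses, I expect modest amplification that ends within days, so the two doses are unlikely to converge on a shared high plateau.

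On day 2, I expect more serum RNA and more positive animals at 10^7, though not necessarily a hundredfold difference, with 10^5 low or near the detection limit. By day 5, both should be low or undetectable, with any remaining positives mainly at the high dose. Both should be negative on day 14, and PBS controls throughout. Day 2 is therefore my most useful bleed, although proving replication would take further evidence, such as negative-strand RNA in tissue.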